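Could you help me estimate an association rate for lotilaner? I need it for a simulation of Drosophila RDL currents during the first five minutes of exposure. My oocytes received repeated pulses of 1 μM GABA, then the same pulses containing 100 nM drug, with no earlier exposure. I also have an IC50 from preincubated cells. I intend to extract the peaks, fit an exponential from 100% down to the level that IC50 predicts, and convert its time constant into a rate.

Currents like yours arise as drug and agonist reach untouched receptors together, so they reflect changes in channel gating as well as binding. Under your conditions, lotilaner initially increases current. Expect a first peak around 130% of control, sagging to slightly above control by 30 seconds, and then fairly steady peaks around 70%.

Your exponential can never exceed 100%, however slow you make it. Its floor would also be too low for these pulses, since preincubation predicts roughly 30% remaining. The fitted rate would therefore not measure association. Build the simulation this way instead.

1. Check on your GABA concentration-response curve that 1 μM is around EC10 or below. This limits desensitization and leaves room for an increase.
2. Use cells with five stable 30-second control pulses at one-minute intervals, followed by five co-applications on that schedule.
3. Express every peak and end-of-pulse current as 100 × test / matching current in the last control. Above all, retain the first pulse as its own observation. Do not discard it or pool it with later ones.
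4. Run fipronil in fresh cells, where it should inhibit during the first application. Run the inactive enantiomer too, expecting values within about 10% of control. Verify its chiral purity, because active contamination can cause block.
5. Keep potency as a separate quantity, measured in other cells with about 75 seconds of preincubation per concentration and GABA near EC50.
6. Drive the simulation with your measured values for each pulse, or require any kinetic scheme to reproduce both the initial rise and the later partial block.

The drug might move from an enhancing position to an inhibitory site, but that idea is untested, and a good fit would not prove it. The evidence covers only this receptor and concentration pair. Record other conditions before simulating them, and do not extend the overshoot to treated animals.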